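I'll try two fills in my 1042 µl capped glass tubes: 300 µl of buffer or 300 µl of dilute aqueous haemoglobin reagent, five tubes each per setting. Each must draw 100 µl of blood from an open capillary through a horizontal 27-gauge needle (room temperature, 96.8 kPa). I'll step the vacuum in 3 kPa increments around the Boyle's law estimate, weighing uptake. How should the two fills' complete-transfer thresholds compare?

Let's follow the blood, starting with the space it has to enter. Either fill leaves 742 µl of gas, which shrinks to 642 µl once 100 µl is inside. For the final pressure to stay at or below 96.8 kPa, we must start at no more than 96.8 × 642/742, or about 83.8 kPa absolute. That is 13.0 kPa of vacuum, and the identity of the liquid hasn't entered the calculation.

The blood first leaves the capillary and crosses the needle. With the path horizontal, we have almost no hydrostatic head, and viscosity sets the speed rather than the stopping point. Surface tension could hold back the tail end: for a bore of about 0.2 mm, we get roughly 1 kPa. A film and a little blood in the junction may also stay behind, but both fills share those losses. Any surfactant in the haemoglobin reagent could alter the meniscus at the outlet, though only by a fraction of that 1 kPa.

Next the blood compresses the headspace, where water vapour contributes roughly 2.5 to 3 kPa. Vapour condenses rather than compressing, so with a saturated headspace our correction is only about 3 × 100/742, or 0.4 kPa. Both dilute solutions have practically the same vapour pressure, and we would need a difference approaching 3 kPa to separate them reliably. Finally, the blood mixes and may lyse in the reagent, but that barely changes its volume and leaves all its mass on the balance.

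We should therefore expect the same threshold for both fills within the resolution of the steps, at roughly 13 to 14 kPa below ambient, or 83 to 84 kPa absolute. Both should draw only about 75 µl at 10 kPa of vacuum, be borderline at 13 kPa, and transfer completely at 16 kPa, gaining about 105 mg.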